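Dear Mira,

Whatever we use to switch something on has effects of its own, and comparing on with off assigns them all to the thing switched.

Microbiologists meet this when they return a missing metabolic gene to a bacterium and activate it with a sugar. The cells regain a lost trait, but the sugar alone can restore it. Galactose probably bypasses the blocked step, while arabinose works by an unknown route. Giving the sugar to cells without the gene exposes this.

Now to your proposal.

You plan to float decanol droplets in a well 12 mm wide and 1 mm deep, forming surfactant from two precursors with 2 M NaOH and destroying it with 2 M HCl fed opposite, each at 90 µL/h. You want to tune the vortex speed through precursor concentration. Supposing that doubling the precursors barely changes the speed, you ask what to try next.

Your switch is a pair of concentrated solutions. They correspond to the sugar, and the surfactant to the gene. Before buying stronger precursors, consider that you may be adjusting something that contributes little to the speed.

Such feeds can drive paired vortices at this depth without forming any surfactant, possibly through buoyancy, so even flow away from the base inlet doesn't identify Marangoni driving. Droplet clustering is what needs the surfactant.

Keep both feeds, the depth and the rate fixed, and omit each precursor in turn. Average the velocity field over two minutes, and separately record where droplets gather. If the vortices persist at similar speed, try matching the densities of feeds and bath with an additive of little surface activity, which should weaken buoyant flow. Judge your precursor doses by clustering.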